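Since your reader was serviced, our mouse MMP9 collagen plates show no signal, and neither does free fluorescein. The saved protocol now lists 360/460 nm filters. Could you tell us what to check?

The filter setting is almost certainly the problem. The 360/460 nm pair suits dyes such as AMC and DAPI and will miss fluorescein, which absorbs near 495 nm and emits near 515 nm. Change the protocol to about 485 nm excitation and 520 to 530 nm emission. Losing the free fluorescein signal too points to detection, so there is no reason yet to suspect your MMP9.

Test with buffer and a few fluorescein dilutions, roughly 10 nM to 1 µM at pH 7.5 to 8, in a black plate. Use top reading and reset the gain so that the brightest well stays below saturation.

If there is still no signal, check that the filters physically sit in the positions the software lists, since wheels or cubes can be moved during servicing. Any dichroic mirror should suit fluorescein, with a cutoff around 505 to 510 nm. Then check the plate type, read height and lamp status. If those are right and the same plate reads well on another instrument, ask for a service revisit and supply both sets of readings.

Once fluorescein reads properly, run a substrate blank and collagenase control, then save the corrected protocol under a new name. Plates kept dark may still give a rough endpoint, but the kinetic runs will need repeating.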